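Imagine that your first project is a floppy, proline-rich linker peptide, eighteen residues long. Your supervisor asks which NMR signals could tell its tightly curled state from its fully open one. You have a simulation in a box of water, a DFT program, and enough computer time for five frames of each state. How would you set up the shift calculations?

You'll be tempted to bring the nearest waters along, and your amide protons will look better if you do. But with so few frames, you'll lose most of what little separates the states.

So start cheaply, with SPARTA+ or PPM. These empirical programs actually tell the states apart better than DFT. Take the distance between the two means, divide by the pooled standard deviation, and ask whether it beats 3.29. Usually it won't. Ask it of every nucleus, because you can't spot winners by atom type. Do you need nuclei those programs skip? Then use DFT with just COSMO, dielectric 78.4, and live with low amide proton values.

Now, not every lab gets the same answer, so test your linker. Write down several residues before you see any DFT output. Run the same frames in continuum twice, once adding waters within four angstroms. If nothing separates either way, try different residues. Where useful separation stands up to the waters, keep them. If it keeps falling, leave them out.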